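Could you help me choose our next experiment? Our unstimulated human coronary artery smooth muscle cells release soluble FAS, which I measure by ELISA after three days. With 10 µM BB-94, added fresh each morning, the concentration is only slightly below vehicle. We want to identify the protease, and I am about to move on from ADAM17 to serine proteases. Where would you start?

Start with ADAM17. Even replenished daily, BB-94 can spare days of basal shedding that depends on it. Evidence for this is narrow, so let stable knockdown decide.

Select cells carrying two independent lentiviral ADAM17 shRNAs or a non-targeting control. Collect medium for 72 hours, blot for depletion at both ends, and compare soluble FAS per cell. Separately overexpress TIMP-1, TIMP-2 and TIMP-3 against empty vector, checking apoptosis. Suppression by TIMP-3 alone supports ADAM17. Keep the candidate if both shRNAs lower release, and abandon it only if strong depletion convincingly changes nothing.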